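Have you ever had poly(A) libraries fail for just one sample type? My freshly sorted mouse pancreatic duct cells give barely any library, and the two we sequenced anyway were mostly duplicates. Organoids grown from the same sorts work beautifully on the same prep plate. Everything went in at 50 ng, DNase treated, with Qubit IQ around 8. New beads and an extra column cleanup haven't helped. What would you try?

My best bet is that the RNA from the fresh sorts is degraded. Acinar cells release abundant RNase during dissociation, and they are lost in organoid culture. Poly(A) selection of broken RNA recovers only the 3′ ends, giving low yields and many duplicates. An IQ of 8 doesn't rule this out. Qubit IQ infers integrity from dye binding without separating fragments by size, and it may overrate badly degraded RNA from pancreas.

Before making more libraries, run both sample types on a Bioanalyzer Pico chip or High Sensitivity TapeStation, and trust the trace if it disagrees with IQ. Check your two sequenced libraries for 3′ bias too. If RIN is below about 7 but DV200 is above roughly 30%, switch to a random-primed, low-input kit with rRNA depletion, such as SMARTer Stranded Total RNA Pico. Prepare the organoids the same way if you'll compare them, though unequal degradation can still mimic expression differences.

For new sorts, keep digestion short, include soybean trypsin inhibitor, and work cold afterwards with RNase inhibitor in the buffers. Gate out dead and acinar cells, and sort straight into TRIzol LS or RLT Plus with mercaptoethanol, without letting sheath fluid overdilute it. Check RIN on each prep, whatever its IQ.

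If the traces are intact, the fresh cells may simply provide less mRNA than growing organoids, and 50 ng is marginal for many poly(A) kits. Confirm the concentration on the chip, then try SMART-Seq with 1 to 10 ng.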